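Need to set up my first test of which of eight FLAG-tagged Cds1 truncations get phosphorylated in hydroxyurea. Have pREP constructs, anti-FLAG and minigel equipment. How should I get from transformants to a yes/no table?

I'd score a hydroxyurea-induced mobility shift and confirm it with phosphatase. Use a cds1 deletion host with intact Rad3 and Mrc1, and include full-length Cds1, empty vector and ideally T11A, which lacks the key Rad3 site.

Grow two transformants per construct in selective EMM with thiamine, wash three times, and induce without it for 18 to 20 hours at 30°C. Prefer pREP41 or pREP81, because strong overexpression can arrest cells and obscure the response. With pREP1, try leaky expression in thiamine first. Split at an OD600 of about 0.4, give half 12 mM hydroxyurea for three hours, and harvest five OD units each. Bead-beat in 20% TCA to preserve phosphorylation, neutralise the pellets and boil in sample buffer.

Pilot full-length first, since Cds1 shifts poorly on ordinary gels. Start with 25 µM Phos-tag and 50 µM MnCl2 in 7.5% acrylamide, or 10 to 12% for small fragments. Run pairs side by side, wash the gel with 10 mM EDTA before transfer, and probe with anti-FLAG at 1:1,000. Confirm shifts by treating FLAG immunoprecipitates from native extracts with lambda phosphatase, with and without inhibitors.

Record expression, induced shift and phosphatase reversal. Score yes when both transformants show all three, no detectable shift when expressed but unshifted, and unscorable when poorly expressed. Plasmid expression may hide a small phosphorylated pool even when full-length shifts, so before calling a fragment unphosphorylated, immunoprecipitate it from a larger extract and blot for FLAG and, if you can get an antibody, a retained phosphosite such as Thr11. Fragments lacking the FHA domain may be negative simply because Mrc1 cannot recruit them.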